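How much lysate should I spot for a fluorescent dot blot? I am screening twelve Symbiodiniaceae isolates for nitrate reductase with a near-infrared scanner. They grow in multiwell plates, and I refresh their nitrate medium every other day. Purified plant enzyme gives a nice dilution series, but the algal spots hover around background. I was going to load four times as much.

Symbiodiniaceae with an uninterrupted nitrate supply often contain very little detectable nitrate reductase, whereas starved cells accumulate it soon after nitrate returns. That holds whichever scanner you use. Your feeding schedule favours the low state, so heavier spots may mostly add background, and the present ones do not show that any isolate cannot use nitrate.

Change the plates first. Wash at least three growing cultures per isolate into medium lacking nitrogen and wait four days. Take a starting sample, then distribute each into wells containing 500 μM nitrate, 500 μM ammonium or neither. Provide around 150 μmol photons per square metre per second, and lyse at three and six hours. Don't leave harvested cells sitting in nitrate-free rinse, because the signal can be gone within hours. This schedule is only established for a couple of strains, so vary it for isolates that fail to respond.

Dots cannot separate the enzyme from cross-reacting proteins. Before trusting the screen, run induced lysates on a western, look near 110 kDa and confirm that band by peptide competition.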